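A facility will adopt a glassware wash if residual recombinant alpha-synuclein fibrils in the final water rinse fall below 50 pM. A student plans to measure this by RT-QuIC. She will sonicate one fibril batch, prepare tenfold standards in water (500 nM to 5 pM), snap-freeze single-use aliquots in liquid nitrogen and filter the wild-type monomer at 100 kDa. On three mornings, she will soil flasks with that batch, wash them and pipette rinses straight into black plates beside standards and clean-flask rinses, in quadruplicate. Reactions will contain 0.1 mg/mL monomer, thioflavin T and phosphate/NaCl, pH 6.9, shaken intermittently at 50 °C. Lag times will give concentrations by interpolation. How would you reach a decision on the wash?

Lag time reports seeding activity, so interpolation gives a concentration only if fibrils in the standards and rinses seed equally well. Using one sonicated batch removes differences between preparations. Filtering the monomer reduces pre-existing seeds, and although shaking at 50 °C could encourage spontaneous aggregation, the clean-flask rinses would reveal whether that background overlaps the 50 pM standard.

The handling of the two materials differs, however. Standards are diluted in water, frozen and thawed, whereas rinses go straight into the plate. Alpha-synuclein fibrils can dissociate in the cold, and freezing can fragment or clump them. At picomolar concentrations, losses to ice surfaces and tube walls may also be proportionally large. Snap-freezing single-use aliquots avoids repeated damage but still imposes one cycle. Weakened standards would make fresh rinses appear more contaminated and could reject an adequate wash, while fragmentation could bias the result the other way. Could a pass then be trusted? Fibrils grow from their ends, so breaking the same mass into more pieces can shorten the lag. If the thawed 50 pM standard seeds faster for this reason, an unfrozen rinse above the limit could rise later than it and appear acceptable. Freezing therefore cannot be assumed to err on the safe side, and all three mornings would share the bias. Carryover of cleaning agent should be slight in a final water rinse, so freezing is the main mismatch to remove.

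She should dilute the standards freshly in water each morning from the same concentrated stock used for soiling, and never freeze the dilutions. The wash can be adopted if rinses on all three mornings seed clearly later than the fresh 50 pM standard, with that standard well separated from the clean-flask rinses.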